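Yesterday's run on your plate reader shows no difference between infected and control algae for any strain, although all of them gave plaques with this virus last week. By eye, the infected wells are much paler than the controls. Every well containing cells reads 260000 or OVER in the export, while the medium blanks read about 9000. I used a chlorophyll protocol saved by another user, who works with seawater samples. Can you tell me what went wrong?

The detector was saturated, almost certainly because the saved protocol uses a high gain suited to dilute seawater samples. Both infected and control wells exceeded its ceiling, so they look identical. The pale wells suggest your infections worked.

Save your own copy of the protocol and run the automatic gain adjustment on your densest control well, aiming for about 70% of full scale, or 20 to 30% if the cultures will keep growing. Alternatively, lower the gain manually until you get there. Keep it fixed throughout the experiment, and check linearity with a twofold dilution series. If wells still saturate, dilute them all equally in medium.

Yesterday's values can't be recovered, but if you still have the plate, reread it today, including the blanks. The difference should still be clear.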